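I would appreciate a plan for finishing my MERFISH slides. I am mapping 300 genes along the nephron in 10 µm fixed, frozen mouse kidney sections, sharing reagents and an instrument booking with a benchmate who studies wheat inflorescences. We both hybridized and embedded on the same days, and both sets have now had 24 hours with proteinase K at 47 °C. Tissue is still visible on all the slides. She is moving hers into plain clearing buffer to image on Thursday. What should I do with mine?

Continue with the manufacturer's protocol and wait for your sections to become transparent. Appearance is a poor guide when a tissue contains something that clearing cannot dissolve, as is likely with the cell walls in your benchmate's wheat. Your sample is mouse kidney, so it has no such walls. Remaining opacity usually means that protein or lipid is still present, and that material can scatter light and raise background.

1. Open the current user guide for fixed, frozen samples, and confirm that your buffer and proteinase K were prepared and stored correctly.
2. Carry on clearing at the guide's temperature for extended incubation, normally 37 °C. Keep the gel submerged and the dish sealed against evaporation.
3. Replenish the solution, including enzyme, as the guide directs. Label your dishes so that they do not get her plain buffer by mistake.
4. Examine the slides each day against a dark surface. Look across both cortex and medulla for cloudy patches, and make sure the gel remains attached.
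5. Stop when the whole section is transparent. If it is still opaque at the recommended time limit, ask the manufacturer about its treatment for resistant tissue, which you may need to apply to spare sections.
6. Check autofluorescence, which can be strong in kidney, and photobleach according to the guide if necessary.
7. Wash out the clearing solution, stain with DAPI and PolyT, and complete the specified washes. Verify under the microscope that the nuclei are sharp.
8. Load and image the slide. After decoding, review transcript counts and blank barcodes, and confirm that glomerular and tubular markers occupy the expected structures.

Keep Thursday's booking if your sections have cleared by then. Otherwise, let her use it and take the next available slot.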